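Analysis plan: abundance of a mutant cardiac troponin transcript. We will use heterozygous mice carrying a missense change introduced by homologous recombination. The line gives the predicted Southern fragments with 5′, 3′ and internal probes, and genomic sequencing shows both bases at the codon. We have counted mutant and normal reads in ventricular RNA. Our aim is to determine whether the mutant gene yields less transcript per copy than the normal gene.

Before comparing reads against a 1:1 expectation, we will count genomic copies. A tandem duplication extending beyond the probed fragments could retain a normal copy beside the mutant one while passing every existing check. Equal expression per copy would then give one-third mutant reads, mimicking a defect.

Using digital PCR for a target shared by both versions, we will calculate copy number as 2 × (target/reference in carriers) ÷ (target/reference in wild type). Two copies will justify the 1:1 expectation. Three will suspend the expression analysis until the allele's structure is resolved.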